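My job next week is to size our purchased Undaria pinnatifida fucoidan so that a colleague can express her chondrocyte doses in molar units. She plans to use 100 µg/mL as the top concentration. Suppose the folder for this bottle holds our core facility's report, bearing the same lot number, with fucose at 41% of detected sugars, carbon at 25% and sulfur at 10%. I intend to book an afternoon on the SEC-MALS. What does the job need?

First I ask whether I am making the molecular weight prove something it can't. That trouble arises when an uncharacterized powder is accepted as fucoidan because its size looks right. One such product reads near 10 kDa and has carbohydrate infrared bands, yet has almost no sulfur and no detectable sugar except mannitol.

Here the folder settles identity. The report is independent of the seller and covers this very lot. Fucose is a major sugar, and 2.25 × (10/25) gives 0.9 sulfate per sugar, taking the residues as six-carbon and all the sulfur as bound sulfate. That is what I expect of a fucose-rich Undaria product. Repeating those analyses would add nothing, and SEC-MALS is the proper tool for the remaining question.

My steps are the ordinary ones.

1. I will equilibrate the column in a filtered aqueous eluent with enough salt to screen the polymer's charge, and wait for steady baselines.
2. I will verify detector normalization and alignment with our usual standard.
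3. I will dissolve the powder fully in that eluent at a known concentration and filter it.
4. I will inject a blank and then replicate samples, using a refractive index increment appropriate to fucoidan in this solvent.
5. I will set the baselines and peak limits, look at mass recovery, and export the weight-average and number-average molecular weights with the dispersity.
6. I will convert her doses with the number average, because molarity counts chains. If it were 50 kDa, her 100 µg/mL, which is 0.1 g/L, would be 2 µM.

She will get both mass and molar concentrations, along with the lot number. Whether the material affects chondrocytes is for her assay to answer. I am booking the instrument and sizing the lot as planned.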